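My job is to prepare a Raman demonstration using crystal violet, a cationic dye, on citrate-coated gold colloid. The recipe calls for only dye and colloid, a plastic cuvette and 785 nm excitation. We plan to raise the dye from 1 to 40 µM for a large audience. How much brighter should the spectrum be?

I'd be increasing the ingredient that builds the active material, and overdriven preparations often deliver less. Ultrasound releases protein-making machinery from bacteria, yet too much lowers the extract's activity, possibly by freeing debris. Here the dye builds the enhancing gold clusters, so I suspect our improvement could dim the demonstration.

Berberine does this on hydroxylamine-reduced silver: nothing at 0.1 µM, a sharp peak near 1 µM, and several times less at 10–100 µM. The strength of its aggregate extinction near 700 nm marks the peak, which monolayer sums and colour change miss. Gold may differ, so I'll promise nothing yet. I'll compare equally fresh mixtures in decades from 0.1 to 100 µM, watch for the strongest aggregate band, and refine around the best Raman signal.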